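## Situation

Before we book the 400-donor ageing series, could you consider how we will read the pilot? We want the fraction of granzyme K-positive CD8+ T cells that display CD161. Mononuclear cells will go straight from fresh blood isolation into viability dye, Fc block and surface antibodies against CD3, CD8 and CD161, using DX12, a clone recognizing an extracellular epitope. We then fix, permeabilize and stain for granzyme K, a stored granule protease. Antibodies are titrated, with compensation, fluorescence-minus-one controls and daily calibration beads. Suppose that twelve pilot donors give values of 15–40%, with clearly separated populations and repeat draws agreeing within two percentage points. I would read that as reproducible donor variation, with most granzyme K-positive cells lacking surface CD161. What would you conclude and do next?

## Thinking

The reading depends on whether a cell scored as CD161-negative really lacked the protein on its surface. Loss during culture or stimulation has little opportunity to occur, because the cells go directly from fresh isolation into antibody. Fixation could damage an epitope, but DX12 binds before fixation. The same order of staining means that intracellular CD161 should contribute little to the signal.

The denominator could be wrong if granzyme K had to accumulate before detection, or had been released. It is a stored granule protein, however, so no secretion block is needed, and nothing in this handling should provoke substantial degranulation. Spillover or an arbitrary gate through dim cells could shift the fraction, but titration, fluorescence-minus-one controls and clearly separated populations argue against an error large enough to matter.

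Sampling noise is the next candidate. With an illustrative 2,000 granzyme K-positive events and a true fraction of 25%, the counting error is about one percentage point, consistent with the agreement between draws. The donor range spans twenty-five points, more than ten times the repeat discrepancy. Separate draws also repeat the isolation and staining, so random handling differences are an unlikely explanation for that spread.

Biologically, the result is plausible. It is established immunology that mucosal-associated invariant T cells are typically CD161-bright and contain granzyme K, while many conventional memory CD8 cells contain granzyme K without CD161. Differing proportions of these populations could produce the observed range. That would help explain the variation without invalidating it, since the stated question concerns surface display and makes no claim about lineage. Twelve donors cannot establish an age trend, which is the job of the larger series.

The proposed conclusion can be accepted with good confidence. Donors differ reproducibly over the interval sampled, and about 60–85% of their granzyme K-positive CD8 T cells lack detectable surface CD161. The 400-donor series should be booked with the protocol unchanged.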